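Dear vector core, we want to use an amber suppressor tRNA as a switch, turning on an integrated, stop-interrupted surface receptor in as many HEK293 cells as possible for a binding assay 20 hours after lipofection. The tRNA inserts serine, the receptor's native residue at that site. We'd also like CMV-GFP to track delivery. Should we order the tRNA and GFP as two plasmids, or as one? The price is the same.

The usual fear with readthrough is an altered protein, but restoring the native serine removes it.

Your choice turns on whether two transcription units should share a molecule. Joining them guarantees that they arrive together, but also lets the activity of one affect the other, even across polymerase classes. A marker can then report delivery faithfully while undermining the gene it accompanies.

In your system, a strong Pol II cassette such as CMV-GFP can cut the proportion of cells with Pol III suppressor activity severalfold, leaving fewer than 2% at 20 hours. The plasmid may end up in the wrong part of the nucleus, although that is unproven. GFP would look reassuring while most green cells displayed no detectable receptor, and you could mistake the low signal for poor ligand binding.

We recommend two plasmids. We'll build the tRNA into a backbone without any Pol II cassette, including mammalian resistance genes. Rearranging a single plasmid is unlikely to rescue it, because the loss occurs with the genes in line or facing each other.

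Before the binding assay, verify that co-transfection preserves the switch. Compare the tRNA plasmid with and without the GFP plasmid, holding tRNA copies constant and equalising mass with promoterless filler, and use GFP alone for background. Stain for receptor at 20 hours and judge by the positive percentage of all live cells, since staining intensity among the positives can conceal a loss.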